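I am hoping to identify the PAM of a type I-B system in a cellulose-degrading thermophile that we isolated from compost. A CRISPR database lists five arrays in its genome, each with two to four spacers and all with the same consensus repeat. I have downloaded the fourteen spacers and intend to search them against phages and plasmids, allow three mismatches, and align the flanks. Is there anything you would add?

Compare the fourteen spacers with one another before you search. In such short arrays, a finder can assign part of the repeat to every spacer, and all five arrays can share the error. An extra k bases add about 0.75k mismatches, so six would usually defeat your filter. At the 5′ end, they also hide the PAM inside the supposed protospacer.

1. Retrieve the arrays with their surrounding DNA, and orient them using transcription data or a characterized related repeat.
2. Stack the spacers by each end in turn, and calculate the commonest base's frequency per column.
3. Move any run of nearly invariant terminal columns into the adjoining repeat, extending the outermost repeat equally. Leave a lone conserved base alone. Confirm that internal repeats agree.
4. Inspect gaps between neighboring arrays for degenerate repeats with overlooked spacers.
5. Search with the corrected spacers, exclude CRISPR arrays, and count mismatches over the full spacer length.
6. Plot ten bases on each side of nonredundant hits, using the spacer-matching strand.

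Look for a motif directly at the 5′ end, supported by several spacers, and confirm it with an interference assay.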